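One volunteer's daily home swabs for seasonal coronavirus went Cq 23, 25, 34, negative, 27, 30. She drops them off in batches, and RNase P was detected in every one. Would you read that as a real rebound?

Probably not. The sequence 23, 25, 27, 30 looks like an ordinary decline, with two falsely weak samples in the middle. Detecting RNase P doesn't clear them, because the usual assay also amplifies human DNA, which survives conditions that destroy viral RNA.

I'd consider these causes in order:

1. The two swabs degraded while waiting. Check whether they were the oldest in their batch, or shared a warm journey. Have her refrigerate swabs and deliver within three days, or supply stabilizer tubes. Tubes prefilled with 0.4 mg/mL proteinase K in water may curb nasal RNases more cheaply over those three days, but check first with your virus spiked into nasal fluid.
2. They were poorly collected. Compare the actual RNase P values, and if those two are around three or more cycles later than her others, go over her technique.
3. They were inhibited or extracted badly, especially if processed together. Re-extract with a spiked RNA control and test neat and at 1:10.
4. The tubes were misdated, since 23, 25, 27, 30, 34, negative is a smooth decline. Ask how she labels them, and predate the next set.

Start with the dates and RNase P values, which cost nothing to check. Then retest those two and their neighbours together, adding a human mRNA assay that spans an exon junction. If that also dips, blame the samples. If it holds steady and the dates and controls are sound, a real fluctuation becomes plausible, particularly if her symptoms returned. Until then, flag both days as uncertain.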